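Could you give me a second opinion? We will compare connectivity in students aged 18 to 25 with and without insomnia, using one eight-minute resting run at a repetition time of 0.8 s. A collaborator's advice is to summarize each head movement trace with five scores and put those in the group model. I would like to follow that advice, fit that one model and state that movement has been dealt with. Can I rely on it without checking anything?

No. The advice has a sound basis, but it does not justify that statement.

Features of framewise displacement (FD) vary in several ways. Size accounts for around half their variance, while spikes, frequency makeup and autocorrelation supply other dimensions. Five principal components cover almost everything. This holds on Trio and Prisma scanners for young adults with about 45 minutes of multiband data at 1.5 s, high movers included.

Your run is much shorter and sampled faster, so you cannot assume the same structure. Spectral and Hurst measures fluctuate considerably between runs, and you have just one. Even with long scans, it is unproven that the components remove more bias than mean FD, and they could absorb true insomnia effects.

Use the recipe as your starting point, with these checks built in.

1. Take the trace's mean, median, standard deviation, skewness and logged maximum, plus the shape and logged scale of a fitted gamma distribution.
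2. From a maximal overlap wavelet transform, get the proportion of variance in 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that in 0.005–0.01 Hz.
3. Add the three Hurst values from wfbmesti in MATLAB. If you can acquire more runs, average all twelve measures over them.
4. Standardize the measures and compute principal components. Inspect the loadings and variance explained to see whether about five suit your data.
5. Test the measures and components for differences between good and poor sleepers, and for prediction of connectivity over and above mean FD.
6. Fit the insomnia effect adjusting for mean FD, then refit with the components included too.

Accept the simpler model if step 5 finds nothing extra and the effect is stable. Whatever the outcome, replace your blanket statement with the two estimates side by side.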